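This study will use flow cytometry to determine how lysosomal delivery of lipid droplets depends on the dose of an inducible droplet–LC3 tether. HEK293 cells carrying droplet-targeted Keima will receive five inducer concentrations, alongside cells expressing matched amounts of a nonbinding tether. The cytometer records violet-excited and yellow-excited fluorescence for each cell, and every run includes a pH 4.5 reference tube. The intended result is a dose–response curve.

Cytometry will be reported as acidification until imaging supports a delivery interpretation. Lipid loading can raise lysosomal pH, so detection may worsen with dose and create a false plateau. The reference tube only shows that Keima responds to acid.

At every dose, sister wells of both lines will be imaged for Keima, neutral lipid and tagged LAMP1. Three-dimensional enclosure will define location. Droplets will count as positive above the 99th percentile of neutralized droplet ratios.

The primary endpoint will be (p − b)/(s − b), using that condition's positive fractions among all (p), free (b) and enclosed (s) droplets. Enclosure counts will substitute where s approaches b. These droplet rates will not be applied to percentages of gated cells. If s stays high across doses, cytometry can serve as a relative readout.

Exocytosis could also flatten the curve. We will measure surface LAMP1 on unpermeabilized cells and six-hour triglyceride in cells and serum-free medium. Evidence of export will restrict conclusions to current residence. Neither effect is established for this tether, so both will be tested.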